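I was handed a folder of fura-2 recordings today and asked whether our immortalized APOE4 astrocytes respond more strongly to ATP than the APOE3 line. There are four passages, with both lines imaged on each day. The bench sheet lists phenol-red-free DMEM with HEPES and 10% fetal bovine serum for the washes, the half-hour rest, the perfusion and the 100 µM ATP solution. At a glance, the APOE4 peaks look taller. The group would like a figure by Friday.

Before I trust peak heights, I need to think about what the cells were sitting in. This comparison can go wrong when serum-grown astrocytes are washed into plain saline. A few minutes without serum or its lipoproteins can lift APOE3 peaks to the APOE4 level, making the lines look alike.

Did these cells go through that? The sheet shows 10% serum in every solution after loading, including the ATP. Even if the dye went in without serum, recovery takes about five minutes, and they had thirty. There was no withdrawal during recording, so I have nothing to correct or repeat.

The ordinary analysis will do. I'll subtract background at each wavelength, calculate F340/F380, and take each cell's maximum minus its resting ratio. After my usual look for dye saturation, I'll average by coverslip and then by passage, and compare the lines as four pairs matched by day. Friday's figure will show those pairs and the mean difference with its confidence interval, and the legend will name the lines and the medium.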